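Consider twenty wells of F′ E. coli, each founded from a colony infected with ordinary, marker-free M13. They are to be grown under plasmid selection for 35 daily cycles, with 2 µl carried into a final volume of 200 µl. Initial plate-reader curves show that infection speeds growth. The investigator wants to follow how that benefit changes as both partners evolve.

The customary approach transfers infected culture alone, which wrongly assumes that inheritance is dependable. Each hundredfold regrowth takes log₂(100), or about 6.6, generations. If a daughter misses the phage with probability p, then, ignoring selection and reinfection, the infected share after n cycles is (1 − p)^(6.6n). Small failures therefore compound. This mechanism is likely rather than proven, but most wells can lose M13 despite its early benefit.

New infections should counter that decline, which suggests supplying susceptible cells each cycle. Adding A ancestral cells to E transferred cells gives f = A/(A + E), so A = Ef/(1 − f). Choosing f = 0.01, a workable value that leaves hosts room to evolve, gives A = E/99. At equal culture densities, that means roughly 2 µl of 1:100 ancestor, grown fresh from the freezer, with 2 µl of culture and 196 µl of medium. Uninfected controls need the same immigration.

Finally, growth reflects host adaptation as well as infection, so it cannot establish persistence. Spot filtrates on ancestral lawns every five cycles, and examine negatives by PCR.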